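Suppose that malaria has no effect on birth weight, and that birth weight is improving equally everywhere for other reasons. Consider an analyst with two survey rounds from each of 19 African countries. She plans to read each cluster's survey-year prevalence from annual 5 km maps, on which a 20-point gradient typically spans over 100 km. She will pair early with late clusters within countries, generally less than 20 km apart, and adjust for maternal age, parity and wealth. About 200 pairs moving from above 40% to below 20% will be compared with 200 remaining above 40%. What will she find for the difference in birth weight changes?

Each processing step can be checked for whether it adds a birth weight change to one group alone. Pairing is the first candidate, because it substitutes one place for another, and an apparent decline in malaria could really be a difference between locations. On these maps, however, a 20-point gradient typically takes over 100 km, so a separation below 20 km contributes roughly four points or less. The declining pairs must fall by more than 20 points. Geography would need to be at least five times steeper than usual to supply that, so most of the decline must be temporal, even if selection picks up a few unusually steep pairs.

Reading prevalence from a map also smooths local variation, and applying thresholds misclassifies some clusters. The usual displacement of survey coordinates by a few kilometres adds little on so smooth a surface. These errors could dilute a real effect, but there is none here to dilute. To create one, they would have to track local birth weight differences systematically.

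The comparison and adjustment steps remain. Declining areas may be wealthier or have heavier babies to begin with, but stable differences disappear when changes are compared. Chance differences between paired villages add noise without a preferred direction. Adjusting for age, parity and wealth is unlikely to introduce an appreciable contrast, and unequal underlying trends, the main threat to this design, are excluded by the premise.

She should find a difference in birth weight changes close to zero. Both sets of pairs will show about the same improvement, which cancels on subtraction. With 200 pairs per group, sampling error might roughly amount to a few tens of grams, depending on the births per cluster, and her confidence interval will most likely include zero. The design will give the correct null answer.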